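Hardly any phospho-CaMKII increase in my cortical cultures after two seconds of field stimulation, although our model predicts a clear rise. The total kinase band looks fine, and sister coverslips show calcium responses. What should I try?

My first bet is that you're losing the phosphate during harvest. Thr286 phosphorylation after a brief stimulus can decay within seconds, so a rinse and transfer may be enough to erase it. Skip the wash and quench within a second or two in hot 2% SDS sample buffer, about 100 µL per 18 mm coverslip, then heat at 95 °C for five minutes. If the chamber makes that awkward, plunge the coverslip into ice-cold 10% TCA.

Next is a high baseline, since cortical cultures fire spontaneously and handling excites them. Let them settle for 15 to 30 minutes in 10 µM CNQX and 50 µM APV. Those can stay in if you're testing spike-driven calcium entry, but must be washed out if your model relies on synaptic input. Handle the unstimulated controls identically.

The stimulus may also activate too little of the total kinase to show on a blot. A sensitive indicator reports calcium rises well below those needed to load calmodulin, and a response confined to spines or cells near the electrodes gets diluted in the lysate. Try 50 Hz with 1 ms pulses in 2 mM calcium, and check that cells respond across the coverslip.

You can separate these in one experiment. Compare untreated and silenced controls with your usual stimulus quenched immediately, at 15 s and at 60 s, and include 30 s of 50 to 90 mM KCl as a positive control. A rise only in the immediate sample points to harvest delay, while a large drop with silencing points to baseline. If only KCl works, strengthen the stimulus. If that fails too, test the antibody on kinase autophosphorylated in vitro, and block with BSA in TBST.

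Should the controls work but two seconds still give nothing, try phospho-Thr286 staining or a Camui sensor to catch local responses. Before retuning the model, average its prediction over the whole cell and include your actual quench delay. If it gets fully loaded calmodulin from an equilibrium equation, it may overpredict the rise, because brief, limited calcium rarely fills both lobes together. The size of that error in neurons is uncertain, so rerun it with on and off rates for each lobe, letting partly loaded calmodulin bind kinase.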